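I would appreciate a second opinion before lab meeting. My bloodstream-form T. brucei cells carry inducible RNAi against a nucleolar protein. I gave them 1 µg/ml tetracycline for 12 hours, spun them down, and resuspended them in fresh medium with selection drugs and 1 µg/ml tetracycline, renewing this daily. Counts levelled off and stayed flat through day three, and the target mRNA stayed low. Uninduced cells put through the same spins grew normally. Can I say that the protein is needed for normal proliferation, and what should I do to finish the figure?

Curves like yours arise when tetracycline keeps the repressor off the promoter, double-stranded RNA is made continuously, and the target protein falls below the level needed for division. Your reading is the appropriate one, and your dose is fine.

Flat counts after a medium change can mislead when the new medium is meant to be free of inducer. In that case, drug carried over with the pellet may maintain knockdown and be mistaken for an inability to recover. The remedy is doxycycline at the lowest dose giving complete arrest, with a titration centred on 0.3 ng/ml. You put tetracycline back at every change, however. Sustained knockdown was the intended treatment, so you need neither another inducer nor a titration.

Finish the figure as follows.

1. Correct the counts for any dilution or change in resuspension volume, and plot cumulative growth on a logarithmic scale. Include the spun, uninduced control, which shows that handling does not explain the plateau.
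2. Normalise the target mRNA to a reference that remains stable during arrest, and show it relative to the uninduced sample from the same time. Add a western blot if you have an antibody or tagged allele.
3. Repeat the same induction on separate days, including a second clone, and display the individual replicates. Use tetracycline-free serum so that the controls remain uninduced.
4. Run the parental line with and without 1 µg/ml tetracycline to confirm that the drug alone leaves growth unchanged.
5. Check that the RNAi fragment has no substantial match to another transcript. A second, non-overlapping fragment would strengthen the assignment to your gene.
6. State in the legend that tetracycline was present throughout.

With those routine controls, you can write that continuous depletion arrests proliferation in culture, supporting a requirement for the protein in normal growth.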